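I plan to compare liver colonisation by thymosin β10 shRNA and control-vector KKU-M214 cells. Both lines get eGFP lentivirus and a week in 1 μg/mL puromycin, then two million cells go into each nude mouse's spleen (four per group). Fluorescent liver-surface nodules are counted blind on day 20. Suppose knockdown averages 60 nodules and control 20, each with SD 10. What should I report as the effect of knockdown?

Let's start with what we count: a nodule scores only if it grows at the liver surface and glows. Could the label itself distort the comparison? Both lines carry eGFP, so any general burden is shared. To create this result, eGFP would have to interact specifically with thymosin β10 loss strongly enough to triple colonisation. Free eGFP has no established role in actin monomer sequestration, and nude mice mount little T-cell response to it, so we can set that aside.

Next we ask whether the lines are equally labelled. If the shRNA and control vectors already confer puromycin resistance, that week of selection won't remove eGFP-negative cells. However, erasing our effect would take a threefold imbalance, such as 90% green against 30%. That is unlikely for two derivatives of one line transduced in parallel, and a look at the cells before injection would reveal it.

Now we do the arithmetic. The difference is 40 nodules, and its standard error is 10 × √(1/4 + 1/4), or about 7.1. With six degrees of freedom, t is about 5.7, giving p near 0.001.

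We should report that thymosin β10 knockdown increased fluorescent liver-surface nodules about threefold at day 20, from 20 ± 10 to 60 ± 10 (mean ± SD, four mice per group), a difference of 40 nodules with a 95% confidence interval of about 23 to 57. We describe this as increased liver colonisation after intrasplenic injection, since the model bypasses escape from a primary bile duct tumour.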